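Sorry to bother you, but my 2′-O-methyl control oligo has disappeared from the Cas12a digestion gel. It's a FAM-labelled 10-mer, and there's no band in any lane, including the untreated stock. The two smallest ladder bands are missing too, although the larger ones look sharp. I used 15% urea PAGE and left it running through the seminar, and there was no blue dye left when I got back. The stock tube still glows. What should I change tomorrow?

Run it for less time, as your oligo almost certainly ran off the bottom. The missing blue dye and small ladder bands both fit that, and Cas12a can't explain losing the untreated sample. There's no reason to reorder.

Tomorrow, stop when the bromophenol blue is halfway to two-thirds of the way down. On 15% urea PAGE it runs at roughly the position of a 10-mer. For a mini gel at 180 to 200 V, set a timer for 20 minutes and check every five after that.

Load about 2 to 5 pmol per lane in formamide with EDTA. Put the blue dye in a spare lane and leave it out of your samples, because it can mask a fluorescent band running alongside it. Image in the FAM channel straight away, before staining or soaking, since short oligos diffuse out quickly.

Include the untreated stock again, plus an ordinary labelled DNA oligo with and without activated Cas12a, so that an intact control really demonstrates resistance. LbCas12a can cut even fully 2′-O-methyl oligos, though this varies between labs, so check the treated lane for shorter products. A 20% gel will help if you need to separate the 10-mer from its fragments. If the stock lane is still blank with the dye on the gel, spot the same amount onto the imager to check your loading and settings.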